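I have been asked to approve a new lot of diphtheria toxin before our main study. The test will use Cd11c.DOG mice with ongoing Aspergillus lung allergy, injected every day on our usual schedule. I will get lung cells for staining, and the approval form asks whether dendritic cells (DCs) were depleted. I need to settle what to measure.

I could reject a perfectly good lot by relying on MHCII+CD11c+ or CD11b+ DC totals. Neither falls in this model, because CD64+ inflammatory DCs increase as conventional DCs are lost.

I will therefore gate out macrophages with MerTK and Siglec-F and make three separate counts: XCR1+ cDC1s, Mgl2+ cDC2s and CD64+ DCs. My baseline must be wild-type mice given identical fungus and toxin. If both conventional subsets are down and CD64+ DCs are up, I will approve the lot and enter the losses and the gain on the form.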